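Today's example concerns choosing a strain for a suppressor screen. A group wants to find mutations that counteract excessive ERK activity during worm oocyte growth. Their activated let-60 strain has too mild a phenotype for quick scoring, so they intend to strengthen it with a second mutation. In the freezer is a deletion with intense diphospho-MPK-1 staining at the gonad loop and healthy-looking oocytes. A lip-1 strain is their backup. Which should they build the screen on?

Neither has earned that job yet. The screen needs a mutation that raises the output controlling oocyte size, and a bright loop cannot tell you that. Think of rskn-1. Remove it and the loop lights up, but activated Ras is suppressed and the large oocytes of weak mpk-1 get worse. A deletion like that would erase the very phenotype these people hope to screen against.

So first ask where the signal moves. Ras is thought to shrink oocytes by switching MPK-1 on too soon, in early pachytene. Stain marked mutant and control gonads together, and score that zone apart from midpachytene, the loop and the oocytes.

Next, put each candidate into activated let-60 and into weak mpk-1, and measure oocytes at 20 and 25 °C. You want the candidate that aggravates let-60 and eases mpk-1.

The backup takes the same examination. Although LIP-1 is a proposed MPK-1 phosphatase, laboratories get conflicting germline results with the same allele. Start mutagenesis only when your own double mutant shows the stronger phenotype.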